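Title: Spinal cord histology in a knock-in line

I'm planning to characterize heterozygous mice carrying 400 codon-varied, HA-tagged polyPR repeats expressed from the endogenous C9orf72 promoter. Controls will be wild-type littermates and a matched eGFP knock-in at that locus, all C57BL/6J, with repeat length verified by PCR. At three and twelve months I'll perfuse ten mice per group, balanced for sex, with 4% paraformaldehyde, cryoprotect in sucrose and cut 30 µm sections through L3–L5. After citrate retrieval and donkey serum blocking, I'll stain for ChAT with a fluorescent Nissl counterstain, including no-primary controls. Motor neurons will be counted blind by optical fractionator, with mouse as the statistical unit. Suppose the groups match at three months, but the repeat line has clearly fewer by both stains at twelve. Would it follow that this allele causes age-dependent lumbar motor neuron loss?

A motor neuron has to survive, stain and be sampled before it enters our total, so we should ask how a living one could go missing. The most obvious route is that a sick neuron turns down ChAT. PolyPR can disturb gene expression, which makes that plausible, but Nissl staining does not depend on the cholinergic phenotype. A clear deficit with both stains argues against simple marker loss.

Could the neurons merely have shrunk? Profile counts would be vulnerable, because smaller cells appear in fewer sections. The optical fractionator counts each cell at a unique point and scales by the sampled fractions, so it is largely insensitive to cell size and tissue shrinkage. Severe atrophy could make Nissl identification harder, but those cells would also have to lose detectable ChAT to escape both counts. Retrieval and antibody penetration in 30 µm sections could affect recovery, yet a processing artefact would need to single out older repeat mice with both stains.

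Now we work back to the cause. Inserting a sequence at C9orf72 may reduce the native protein or impose a burden through foreign expression. The matched eGFP knock-in addresses both, provided the deficit holds against that group, as your scenario implies. The shared background and verified repeat length remove other likely explanations. Codon variation also avoids the native repeat RNA, although your claim concerns the allele and does not require proving which product is toxic.

Finally, the neurons might never have formed. Matching counts at three months argue against that, while age-matched controls at twelve account for normal ageing. We would not know exactly when the deficit began or whether it arose within motor neurons themselves, but neither is being claimed.

Yes, that result would support the conclusion that this allele causes age-dependent motor neuron loss in L3–L5. I am fairly confident that the residual risk of mistaking altered cells for missing ones is small, and I would go ahead as planned.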